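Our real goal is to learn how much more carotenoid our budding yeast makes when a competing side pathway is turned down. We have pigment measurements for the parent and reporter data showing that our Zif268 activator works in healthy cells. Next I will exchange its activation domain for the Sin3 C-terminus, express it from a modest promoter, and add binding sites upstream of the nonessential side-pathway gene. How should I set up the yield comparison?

Change the repressor first, or you may have no cultures to compare. Zif268 joined to the Sin3 C-terminus can block colony growth despite modest expression and a healthy activator, probably by silencing unintended genes. Use nuclear-targeted TetR–Tup1, which represses strongly and normally leaves growth intact, and insert four tet operators into the target promoter. Support for the growth difference is qualitative, so check your transformants against an empty vector. Then compare pigment per unit biomass with and without the repressor, keeping the modified promoter in both strains.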